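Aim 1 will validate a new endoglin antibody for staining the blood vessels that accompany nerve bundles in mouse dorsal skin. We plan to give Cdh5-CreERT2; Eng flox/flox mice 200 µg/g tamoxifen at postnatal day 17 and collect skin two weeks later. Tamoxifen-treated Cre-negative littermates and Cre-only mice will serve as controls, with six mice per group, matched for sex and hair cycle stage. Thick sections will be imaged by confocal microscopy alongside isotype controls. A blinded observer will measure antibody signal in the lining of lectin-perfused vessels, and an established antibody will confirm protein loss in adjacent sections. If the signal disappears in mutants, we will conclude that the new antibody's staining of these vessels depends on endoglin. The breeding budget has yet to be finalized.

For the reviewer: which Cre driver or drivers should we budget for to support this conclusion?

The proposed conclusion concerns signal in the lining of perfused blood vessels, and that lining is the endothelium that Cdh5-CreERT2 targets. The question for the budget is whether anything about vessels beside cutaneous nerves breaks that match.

Cre drivers are not always confined to their intended cells, and these vessels run close to mural cells and nerve sheaths. Would it matter if some of those neighbors also lost Eng? It would if the applicants were attributing a nerve or vessel phenotype to endothelial endoglin, and they would then need a driver that separates the candidates. Their claim, however, is only that staining in the vessel lining depends on endoglin. Signal that vanishes upon Eng deletion supports that claim whichever other cells recombine. Any endoglin that survives nearby would leave residual staining and could not produce a false disappearance.

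The remaining alternatives are covered. Lectin perfusion shows that each scored vessel is still present, and the established antibody confirms that the protein has gone. The Cre-negative and Cre-only groups account for tamoxifen and the recombinase, while isotype controls indicate background.

A second driver would not change the interpretation. The applicants should budget for Cdh5-CreERT2 alone, with the controls already described.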